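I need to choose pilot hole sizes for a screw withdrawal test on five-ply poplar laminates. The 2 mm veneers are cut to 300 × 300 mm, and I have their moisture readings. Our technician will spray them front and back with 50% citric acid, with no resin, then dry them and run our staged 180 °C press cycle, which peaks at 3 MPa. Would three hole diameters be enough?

Three will do initially, but change the spraying, or you may just measure plies pulling apart. Acid-coated faces pressed together can delaminate severely, so every joint needs one treated surface against untreated wood. Apply 12.1 g of solution (134 g/m²) to only the upper side of four sheets. After drying, stack them that way up, cap them with a bare sheet and press as planned. Support for this rule is qualitative and its cause is unsettled, so confirm tight edges and at least 1 N/mm² in dry shear before drilling.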